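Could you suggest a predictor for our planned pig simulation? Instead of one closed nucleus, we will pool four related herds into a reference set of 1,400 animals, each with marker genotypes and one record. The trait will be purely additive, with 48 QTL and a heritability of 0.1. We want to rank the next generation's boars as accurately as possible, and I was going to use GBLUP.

Fit a tuned random forest alongside GBLUP. In simulated pig-like populations, the forest predicts additive traits with about 50 QTL more accurately, especially with small reference sets and low heritability like yours. Its lead disappears by 100 QTL, so your QTL count matters most. Tune the forest on a separate replicate, then train both models on the same remaining replicates. Correlate their predictions with the young boars' true breeding values, and calculate the mean paired difference and its standard error. Rank boars with the forest if its gain exceeds sampling error, and otherwise use GBLUP.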